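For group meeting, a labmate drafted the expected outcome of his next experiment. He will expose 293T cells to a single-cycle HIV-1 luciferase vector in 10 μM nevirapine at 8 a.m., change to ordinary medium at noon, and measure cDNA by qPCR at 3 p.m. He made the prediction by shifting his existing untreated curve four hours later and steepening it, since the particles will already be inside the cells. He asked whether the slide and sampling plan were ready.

I recommended redrawing the slide. Between noon and 3 p.m., the line should be nearly horizontal or rise gently, with less slope than the start of the untreated curve. Late cDNA should be held back more than early cDNA.

His drawing assumes that the particles stay competent and that inhibition ends at noon. With decay of around 0.3 per hour, however, survival is exp(−0.3 × 4), or roughly 30%. And with synthesis scaling as 1/(1 + C/K), where K is about 0.1 μM, a leftover concentration C of just 0.1 μM halves the rate. These estimates do not identify the cause. Decay alone tends to predict too much recovery, while drug retention, off-target effects and cellular responses remain unproven.

The most useful change is to replace the lone afternoon harvest with a measurement of recovery. He should assay early and late products at noon, every hour into the evening and again the next day, to tell postponed synthesis from lost synthesis. He also needs wells that never see drug and wells that keep it, all changed at noon. Only a rise beyond that in the continuously inhibited wells counts as resumption.

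For analysis, he should use one untreated value as the denominator for all the curves, since separate maxima would disguise an incomplete return. The deciding comparison is the afternoon slope against the untreated morning rise.

He should then alter the dose, pulse duration and washing. A gain from added washes would suggest carryover, and a larger deficit after longer pulses would suggest particle loss. Any fitted model needs its afternoon residuals inspected on their own. If it predicts too much DNA, he can add a lag or a nonrecovering fraction and challenge it with an unfitted pulse schedule.

Support for this forecast is limited to conditions much like his, and milder treatment could behave differently. He should describe noon as a synchronized start only after seeing cDNA resume promptly. Luciferase measured days later cannot settle the matter.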